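How can a large difference escape measurement? In fruit flies, certain regions of the upper brain are much bigger in males. They cut across the traditional anatomical compartments, however, so measuring those compartments mixes enlarged tissue with ordinary tissue and overlooks the best evidence of sex.

Likewise, in cells lining blood vessels, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Whole-cell assays include active Rho from elsewhere, and make DLC1 look idle. Both measurements draw their boundary too widely.

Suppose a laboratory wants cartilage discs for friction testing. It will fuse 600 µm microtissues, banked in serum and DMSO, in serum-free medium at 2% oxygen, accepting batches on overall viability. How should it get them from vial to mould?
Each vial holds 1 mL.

That acceptance figure has a wide boundary too, letting a healthy majority swamp local harm. Here the region at risk is the surface: a completely dead outer 10 µm would leave 90% viability, so a damaging transfer could look satisfactory.

Going straight into serum-free medium can kill surface cells, presumably because the osmotic pressure from proteins drops abruptly. Fusion then buries them in lasting seams, poor in the glycosaminoglycans that cushion cartilage. Remove the DMSO first, with 10 mL of warm medium containing 90% serum per vial. Follow with five minutes in 50% serum, five in 10%, and a serum-free wash. Check the surfaces by confocal live/dead imaging before moulding.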